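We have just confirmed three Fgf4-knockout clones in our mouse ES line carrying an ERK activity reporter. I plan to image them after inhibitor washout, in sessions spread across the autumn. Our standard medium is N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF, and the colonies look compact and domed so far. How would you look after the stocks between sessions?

I would grow all three clones on fibronectin and supplement your medium with 10% fetal bovine serum. Healthy early colonies are no guarantee, because Fgf4 knockouts can become very slow during extended serum-free culture, even with PD0325901 already blocking MEK.

Serum would contribute its own signals to your recordings, so return imaging dishes to serum-free 2i+LIF at least a full day before washout. Ideally, give the parental control the same history.

Nobody has established the cause or timing of the slowdown. If a clone lags, compare sister wells with and without serum before discarding it.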